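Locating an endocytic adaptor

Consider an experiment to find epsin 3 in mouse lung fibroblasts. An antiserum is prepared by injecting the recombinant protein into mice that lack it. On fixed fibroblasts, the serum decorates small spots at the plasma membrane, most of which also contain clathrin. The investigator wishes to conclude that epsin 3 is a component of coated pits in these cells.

That conclusion depends on which epsins the cells contain. Epsins 1 and 2 also occupy coated pits, and a knockout host can make antibodies against them despite expressing both. Where epsin 3 is scarce, they may generate the entire pattern.

Begin by immunoblotting these same fibroblasts for all three epsins, including purified standards and a tissue rich in epsin 3. Expression in another tissue or species is no substitute. If epsin 3 is undetectable, move to cells that express it. Otherwise, accept the localization only when staining disappears from matched cells lacking epsin 3.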